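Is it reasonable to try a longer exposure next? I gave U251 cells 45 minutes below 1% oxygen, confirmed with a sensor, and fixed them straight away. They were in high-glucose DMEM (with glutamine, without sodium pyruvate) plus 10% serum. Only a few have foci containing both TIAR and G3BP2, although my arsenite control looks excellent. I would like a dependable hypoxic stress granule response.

Yes, go longer. Sparse granules would make me suspect the medium if it contained sodium pyruvate, as DMEM/F12 and Neurobasal do, because that can suppress the response to acute hypoxia. Your DMEM already omits it, so keep your medium.

Forty-five minutes is simply short for an established line. Try two hours, reflushing the chamber at the midpoint, and continue fixing promptly. Run normoxic coverslips in parallel, and settle on the shortest time that gives clear granules while those controls remain negative.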